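Dear Mira,

A worm physiologist would naturally assume that poor transmitter release means a small calcium peak in muscle. Yet badly impaired mutants can reach full height, probably because their muscles grow more excitable. Their weakness emerges as early fatigue under sustained stimulation.

Similarly, Campylobacter cells with partly defective flagella can clump and settle in saline just like their parent. A trace of detergent separates the strains, possibly by loosening adhesion. The mechanisms may differ, but both tests award full marks to damaged machinery.

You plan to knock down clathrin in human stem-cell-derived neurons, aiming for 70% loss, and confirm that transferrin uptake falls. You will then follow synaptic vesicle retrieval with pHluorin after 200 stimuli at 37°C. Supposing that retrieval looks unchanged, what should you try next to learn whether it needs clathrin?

You would be judging necessity after removing only part of something. A process with capacity to spare conceals such losses. Retrieval is your calcium peak or settling tube, and I suspect that it could make clathrin look dispensable. Those fields make the test harder, but you should remove more protein.

In mouse hippocampal neurons, retrieval can stay nearly normal on a quarter of the usual clathrin, with transferrin uptake largely gone, yet collapse at an eighth, even at body temperature. A blocked control therefore cannot certify your knockdown. Labs disagree, and your cells need their own check. Extend depletion to at least 90%, sampling daily from 70%. Measure clathrin staining against untransfected neighbours, and plot both uptake and retrieval against it. If retrieval never falls, claim only that it tolerates the loss you achieved.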